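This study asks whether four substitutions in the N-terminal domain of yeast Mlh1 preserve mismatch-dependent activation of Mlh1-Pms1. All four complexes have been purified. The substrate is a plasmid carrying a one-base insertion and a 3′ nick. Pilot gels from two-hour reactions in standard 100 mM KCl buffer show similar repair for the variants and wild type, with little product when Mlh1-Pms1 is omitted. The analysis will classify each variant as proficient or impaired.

Gels like these arise either when activation is normal or when low salt lets a weakened protein perform adequately. Both cases require Mlh1-Pms1, so the omission control cannot separate them. Classification will therefore rest on how activity changes with salt.

Each variant will be paired with wild type at 100 and 140 mM total KCl. Totals will include storage buffers and will be equalized at every reaction stage. Because support for 140 mM is narrow, we will verify that wild type retains its activity there, and otherwise use the highest intermediate level at which it does.

Identical totals will apply to thirty-minute nicking reactions lacking Exo1, RPA and polymerase, read by denaturing electrophoresis and probing of the nicked strand.

The endpoint will be (variant − background)/(wild type − background), obtained from at least three experiments and reported separately for each assay and concentration. Ratios that decrease at higher salt will indicate salt-sensitive impairment, regardless of the pilot. Ratios that are low throughout will also indicate impairment. Variants remaining near 1 will be called provisionally proficient, pending mutation rate measurements in yeast.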